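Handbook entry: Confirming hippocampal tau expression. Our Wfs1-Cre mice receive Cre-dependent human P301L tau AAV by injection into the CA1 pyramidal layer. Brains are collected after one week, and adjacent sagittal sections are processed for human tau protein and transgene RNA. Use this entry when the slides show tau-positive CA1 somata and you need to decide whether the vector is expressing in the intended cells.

1. Confirm the injected structure. Entorhinal injections in this line spread according to depth: at AP −4.85 and ML +3.45 mm, DV −3.3 favors CA1, whereas −3.7 favors the dentate. These mice were injected directly in CA1, so entorhinal depth calibration is unnecessary.
2. Locate the needle track and labeled somata, because both should match the intended pyramidal layer site.
3. Compare protein with RNA. CA1 neurons express Wfs1, so matching distributions indicate the expected local expression. Record those injections as successful.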